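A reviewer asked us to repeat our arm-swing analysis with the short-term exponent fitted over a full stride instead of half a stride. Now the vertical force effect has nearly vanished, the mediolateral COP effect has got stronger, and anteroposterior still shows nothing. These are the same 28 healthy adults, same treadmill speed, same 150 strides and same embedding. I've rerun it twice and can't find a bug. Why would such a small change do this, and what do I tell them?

This is probably real behaviour of the divergence curves rather than a bug. Each signal's curve rises steeply and bends at a different time, so a common window summarises a different part of each.

- Vertical force tends to bend at about 0.5 to 0.75 stride, so a full stride includes plateau and dilutes an early effect.
- Mediolateral COP rises for about 1.5 to 2 strides, so the longer fit captures more of it.
- Anteroposterior COP bends later still, despite repeating every step, so both windows could miss an effect.

Timings may differ with your setup, so plot the mean curves for each condition until they level off, along with their paired difference. Then sweep the fit endpoint from 0.25 stride to past each bend and plot the paired effect size with its confidence interval, since p values can exaggerate the change. Smooth trends suggest different timescales, while oscillation suggests that ripples at step frequency are tilting the fits. If cadence differs between conditions, confirm that the window is defined in normalised strides.

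Also fit each curve y between its first crossings of y(0) + 0.1R and y(0) + 0.9R, where R = max(y) − y(0). This covers a comparable part of each rise, though it isn't necessarily more reliable. Overlay the fits and vary the thresholds and curve length, because the rule fails when a long, slow rise dominates the height.

Keep the half-stride fit as primary if that was your plan, report both windows for all three signals, and put the curves, sweep and post hoc fits in the supplement. If the plots agree, you could write:

"We repeated the analysis over one stride as requested. The mediolateral effect strengthened, the vertical effect was greatly attenuated, and neither window showed an anteroposterior effect. One stride extends into the vertical force plateau but covers only part of each COP rise. We now report both windows, add fits over 10% to 90% of each rise, and have qualified our conclusions accordingly."

If no clear pattern emerges, simply call the vertical result sensitive to the fitting window. So far, the mediolateral effect is your most robust finding.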